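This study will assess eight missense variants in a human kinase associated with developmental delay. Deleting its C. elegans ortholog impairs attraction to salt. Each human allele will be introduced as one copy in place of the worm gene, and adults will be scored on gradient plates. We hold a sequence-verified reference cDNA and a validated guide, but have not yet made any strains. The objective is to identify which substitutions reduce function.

All human alleles will use this layout: native promoter, GFP::T2A, in-frame cDNA with stop codon, unc-54 3′ UTR, and a retained downstream selection cassette. We will avoid simply keeping both native flanks, because an accurate, transcribed insertion of that kind can mimic a null even when the protein can substitute. Our layout comes from PTEN at daf-18. Its generality and decisive component are unknown, so we will adopt it whole and validate it first.

Reference, wild-type and matched null strains will be assayed on the same day. Gradients will form overnight from a 50 mM NaCl plug, and 100–200 adults per plate will run for 40 minutes. Each plate supplies one index, (A−B)/(A+B), where A and B are the salt-zone and control-zone counts.

Variant construction will begin only when the gap between reference and null clearly exceeds plate variation. Otherwise, we will overexpress the cDNA from an array in the relevant neurons, and revise the expression design if that rescues.

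Variants will be compared with the reference strain. A kinase-dead control should match the null.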